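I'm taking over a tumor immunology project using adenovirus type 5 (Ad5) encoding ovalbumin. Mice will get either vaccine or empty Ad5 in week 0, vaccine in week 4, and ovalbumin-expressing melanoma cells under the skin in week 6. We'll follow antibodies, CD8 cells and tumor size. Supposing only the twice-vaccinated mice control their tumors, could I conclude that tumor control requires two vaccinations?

My "once-vaccinated" animals will actually see the same packaging twice. Immunity raised against packaging can keep its contents from ever making much impression, so failure in those animals would be ambiguous.

The week 0 empty vector could stifle the CD8 response to week 4's vaccine. Tumors would grow, and I'd reject a single-dose schedule that had never had a fair trial.

So I couldn't conclude that. In mice, previous Ad5 usually cuts or abolishes CD8 and antibody responses to what Ad5 later encodes, and can reduce protection, which inflates the apparent worth of a prime. Not every lab finds suppression, so I need to measure it.

I'll make buffer-then-vaccine the main comparator, and add buffer twice as the tumor baseline, all on matching days and routes. I'll compare empty-first with buffer-first two-sidedly for antibodies, CD8 cells and tumor size individually. I'll call two vaccinations necessary only if the buffer-first mice fail too.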